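Dear student,

How does a flask come to hold a compound that nobody meant to make? Hydrochloric acid, used to remove a protecting group, can also strip bromine from a very electron-rich ring or replace it with chlorine, probably because acid reverses the bromination. The chlorinated impostor can pass unnoticed by proton NMR.

Similarly, a bee venom enzyme used to cut one chain from a phospholipid can yield some product lacking its phosphate, probably through a contaminating enzyme. If you follow only radioactive phosphate, the extract looks pure. Both procedures do more chemistry than was ordered, which brings me to your project.

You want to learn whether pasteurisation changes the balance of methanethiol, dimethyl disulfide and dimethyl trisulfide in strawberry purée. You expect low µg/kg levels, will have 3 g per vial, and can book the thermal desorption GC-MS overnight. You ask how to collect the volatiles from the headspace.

Collection holds a fragile compound against foreign surfaces, where it may become its own relatives. Your sampler could act like the acid or the venom, consuming thiol and making polysulfides, and so hide the very shift you are seeking.

No analogy identifies the risky sampler, and neither does its coating. Steel-cored probes, carbon-containing ones included, can miss methanethiol altogether and may inflate polysulfides, possibly by oxidation on the metal. Hang a thin extraction film and one glass-jacketed PDMS stir bar in the headspace of a sealed 20 mL vial. Leave them unstirred for 150 minutes at 40 °C, and desorb both in one tube. Other laboratories report mixed results, so begin by adding only methanethiol, at 10 µg/kg, and seeing which peaks grow.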